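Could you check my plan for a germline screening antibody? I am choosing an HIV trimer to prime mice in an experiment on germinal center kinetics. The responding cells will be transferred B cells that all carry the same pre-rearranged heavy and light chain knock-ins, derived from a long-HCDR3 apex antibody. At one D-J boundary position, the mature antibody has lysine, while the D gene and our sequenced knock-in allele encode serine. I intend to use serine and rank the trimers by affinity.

A hasty switch to the residue most common in human repertoires could have you ranking trimers against a receptor that your responding cells do not carry. Serine is the right choice.

Searching unexposed repertoires matters when a germline antibody stands in for recipients who generate their own junctions. In that setting, the commonest residue can differ from both the mature and D-encoded ones. Your transferred cells all start with one pre-rearranged receptor, and you have already sequenced it, so there is no junctional variation to represent.

Copy both variable regions exactly from the knock-in alleles, including that serine. Express the antibody as a Fab so that bivalent binding does not inflate the apparent affinity, and measure each trimer under the same conditions over a concentration series. The mature Fab makes a useful positive control. Then choose the trimer whose affinity suits your kinetics experiment and confirm that it activates the knock-in cells. Your ranking will apply to this receptor, which is just what the experiment requires.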